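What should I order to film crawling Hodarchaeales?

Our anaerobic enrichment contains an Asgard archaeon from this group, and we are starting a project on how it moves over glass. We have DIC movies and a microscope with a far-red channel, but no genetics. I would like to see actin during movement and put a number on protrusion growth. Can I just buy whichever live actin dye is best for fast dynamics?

Start with the original SPY650-FastAct, at 1:1,000 for three hours or longer, keeping everything anoxic. Recommendations for fast dynamics come from eukaryotes and transfer badly. Lokiarchaeum lights up with the original yet stays nearly dark with FastAct_X or SiR-actin. Your lineage may differ, so test alternatives if you can, and settle on the lowest dose that shows moving protrusions.

Use the dye to find the actin, but get your number (length gained divided by time) from unstained DIC movies of the same culture. In Lokiarchaeum, staining costs protrusions roughly half their speed.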